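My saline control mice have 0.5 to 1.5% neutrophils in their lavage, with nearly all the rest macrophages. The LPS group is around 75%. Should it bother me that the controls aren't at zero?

No, that's a normal saline control. Healthy mice commonly have up to about 2% neutrophils in lavage, and the instillation itself can recruit a few. On a 400-cell differential, your range is only two to six cells. With macrophages making up the rest and LPS giving 75%, the assay is working well, so carry on.

Report absolute neutrophil numbers alongside the percentages, and keep a running record of your controls. I'd only investigate if they began to sit above about 5%, starting with fresh endotoxin-free saline and checking for LPS carryover or bloody lavages. Dosing the controls first, with separate equipment, helps keep them as clean as they are now.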